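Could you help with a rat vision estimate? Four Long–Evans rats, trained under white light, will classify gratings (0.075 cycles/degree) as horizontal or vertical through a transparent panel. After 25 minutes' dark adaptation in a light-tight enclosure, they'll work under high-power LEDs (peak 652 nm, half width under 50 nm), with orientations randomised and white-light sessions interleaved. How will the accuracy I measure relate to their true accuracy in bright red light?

My first thought is that rats lack a red-sensitive cone, so I should ask what would carry the signal. Their rods and green cones peak near 500 and 510 nm, but absorption tails off gradually. At 652 nm, sensitivity is very roughly a thousandth of its peak, which high-power LEDs can make up for. A grating of 0.075 cycles/degree is also very coarse against a pigmented rat's acuity of about one cycle/degree.

Could the LEDs' shorter wavelengths inflate the score? That side of the band will contribute disproportionately, but it is mostly still red and belongs to the light being tested. To mislead me, the source would need an appreciable green or yellow component, which is unlikely from a narrow-band red LED. The enclosure excludes room light.

I also wonder whether white-light training and interleaved sessions could depress performance. With 25 minutes in darkness before each red session, most sensitivity should have returned after ordinary lighting, and little bleaching will occur under red. The learned rule is unchanged, so any unfamiliarity should be brief. Randomisation and the panel remove sequence and whisker cues.

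I therefore expect your measured accuracy to be a fair estimate of these rats' true accuracy under that light, with no substantial bias in either direction. It will probably be well above 50% and near their white-light score. I would report the irradiance at the grating and the adaptation time, since the estimate applies to coarse patterns under those conditions.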